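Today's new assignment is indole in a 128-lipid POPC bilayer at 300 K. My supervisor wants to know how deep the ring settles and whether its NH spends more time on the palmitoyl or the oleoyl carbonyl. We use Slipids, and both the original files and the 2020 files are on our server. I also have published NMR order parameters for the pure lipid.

My instinct is to take the 2020 files for their better headgroup and glycerol order. But indole's partners are at the tops of the chains, where that refit does damage. It raises the sn-1 order error roughly fourfold and brings the palmitoyl ester level with the oleoyl one. Area per lipid would tell me nothing, since it stays essentially the same.

So I need two matched runs without indole, one per version, with both cutoffs at 1.4 nm. The most relevant number is Δ = |z(sn-2)| − |z(sn-1)|, using mean ester positions relative to the bilayer center. I want Δ above zero by more than its uncertainty from time blocks.

Next comes S = ⟨3cos²θ − 1⟩/2, with θ the tilt of a C–H bond from the normal. I'll score each chain against NMR on its own and keep the hydrogens separate, because averaging would erase false splitting, anything over 0.02, at sn-1 C2 and C3.

Unless those checks surprise me, I'll use the original and note its poorer glycerol. The expected offset comes from structural reasoning, and neither version gets upper sn-2 quite right, so I'll recount the hydrogen bonds under the update too.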